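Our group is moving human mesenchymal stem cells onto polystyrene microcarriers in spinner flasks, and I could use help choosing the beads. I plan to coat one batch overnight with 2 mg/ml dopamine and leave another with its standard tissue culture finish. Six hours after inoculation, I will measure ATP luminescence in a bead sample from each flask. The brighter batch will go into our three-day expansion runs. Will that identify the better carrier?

Six hours is too soon to rank carriers for yield. In flat plastic wells, a heavy polydopamine layer improves these cells' grip but slows their division, and the viability signal moves from above control to below it at 24–72 hours. Stirred beads go beyond that setting, and outcomes also differ between labs, so test it in your flasks.

Inoculate standard, heavily coated and lightly coated beads together at equal cells per unit area. Sample equal amounts of beads at about 6, 24 and 72 hours. Measure ATP and DNA-based cell number, subtract matching cell-free bead blanks, and divide by the standard beads' values at each time. If both end lower, confirm with EdU and a dead-cell stain.

Count detached cells too, as a light layer may not hold as firmly. Where cells barely attach to standard beads, heavy coating might give a net gain, but the late counts must show it.

Start with lightly coated beads, add collagen to any heavy layer you need, and select on the 72-hour cell yield.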